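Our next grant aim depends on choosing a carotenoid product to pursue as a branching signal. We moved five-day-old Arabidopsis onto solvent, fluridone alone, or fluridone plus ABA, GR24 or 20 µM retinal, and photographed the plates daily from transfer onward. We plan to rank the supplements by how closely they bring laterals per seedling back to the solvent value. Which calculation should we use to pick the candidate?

Fluridone raises lateral number on root that predates transfer and lowers it on root grown later. Call the gain G and the loss S. The total then differs from solvent by G − S. Complete rescue makes this zero, but so does an inactive supplement whenever G equals S. Totals therefore cannot rank your candidates, and new growth alone tests only S.

Rescue requires both quantities to shrink. Locate each tip in the transfer photograph, then count laterals above (A) and below (B) that position at days three to four. For every treatment, use the group means to calculate

G = A_treatment − A_solvent

S = B_solvent − B_treatment.

Confirm that both are positive for fluridone alone, and favour the supplement that brings both towards zero. Report zone lengths too, and check neighbouring days because timing depends on conditions.

Retinal is the likeliest to correct both zones. Judge its effect on elongation by day two, as that fades by day three. Rescue would not prove that fluridone depletes retinal, so propose measuring that directly.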